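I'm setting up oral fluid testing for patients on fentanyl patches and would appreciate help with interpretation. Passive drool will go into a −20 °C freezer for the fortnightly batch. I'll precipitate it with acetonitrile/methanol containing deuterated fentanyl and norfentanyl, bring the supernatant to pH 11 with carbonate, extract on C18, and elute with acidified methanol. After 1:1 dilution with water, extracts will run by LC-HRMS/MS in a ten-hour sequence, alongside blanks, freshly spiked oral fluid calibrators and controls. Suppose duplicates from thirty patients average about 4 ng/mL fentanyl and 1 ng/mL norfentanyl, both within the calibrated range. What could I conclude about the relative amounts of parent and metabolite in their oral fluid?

Storage deserves a look because patient samples spend up to two weeks frozen before receiving internal standards, whereas the calibrators are fresh. Any loss then would go uncorrected. For equal starting mass concentrations to end at four to one, however, norfentanyl would need to fall by 75% with fentanyl untouched, implying a half-life of a week or less at −20 °C. Both compounds are robust amides with no labile ester, and freezing largely halts microbial and enzymatic activity. Losses of roughly 10% or less are more plausible, which would leave the ratio between about 3.6 and 4.4.

The brief exposure to pH 11 and ten hours in acidified aqueous methanol are also far too mild for appreciable amide hydrolysis. By then the deuterated standards are present, so degradation or poorer extraction of the more polar norfentanyl would be matched and corrected. Nanogram amounts of drug are also far below the capacity of even a small C18 bed.

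The results therefore support about four times as much fentanyl as norfentanyl by mass in these patients' oral fluid, on average. With molecular masses of about 336 and 232, that is roughly 12 nM against 4.3 nM, or nearly three to one in molar terms. Parent predominance is reasonable because lipophilic fentanyl enters saliva more readily than its metabolite. This ratio of group means need not hold for each patient, and it should not be read as the plasma ratio or a measure of metabolic rate.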